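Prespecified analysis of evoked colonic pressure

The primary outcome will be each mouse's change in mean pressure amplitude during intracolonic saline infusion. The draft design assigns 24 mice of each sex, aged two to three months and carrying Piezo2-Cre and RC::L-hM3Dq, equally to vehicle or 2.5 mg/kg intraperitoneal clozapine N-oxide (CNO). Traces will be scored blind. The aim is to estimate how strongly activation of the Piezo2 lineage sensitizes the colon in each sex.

The draft design must be replaced, because 2.5 mg/kg is lethal to young adult females of this cross despite being tolerated by males. Neither dose reduction nor intrathecal delivery offers an established safe, effective alternative, and both can leave females with labored breathing.

We will enroll genotyped Piezo2-Cre mice without the hM3Dq allele. Retrograde AAV-hSyn-DIO-hM3Dq-mCherry, diluted by adding 5 µL to 20 µL of saline, will be injected into the colonic muscle wall at four sites across 1 cm, 3 cm from the anus. At two months, recordings will precede and follow vehicle or 2 mg/kg intraperitoneal CNO, with breathing observed throughout. Inclusion will require postmortem mCherry in T13–L2 and L6 dorsal root ganglia and none in L4.

In Piezo2-Cre mice, this procedure avoids respiratory distress and increases amplitude in males, with no detectable increase in females. Males will thus serve as positive controls. Because a modest female effect could escape detection, we will report confidence intervals for each sex. We will model amplitude change on sex, treatment and their interaction, and base any claim of a sex difference on that interaction.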